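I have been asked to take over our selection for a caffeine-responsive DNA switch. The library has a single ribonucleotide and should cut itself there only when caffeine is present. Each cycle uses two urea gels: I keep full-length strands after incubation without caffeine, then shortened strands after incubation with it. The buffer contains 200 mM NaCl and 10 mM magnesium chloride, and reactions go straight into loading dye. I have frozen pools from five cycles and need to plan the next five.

What does my second gel actually reward? It rewards reaching the slice. With this much salt carried over, some guanine-rich strands can fold even in urea and get there intact. My first gel won't reliably remove them, since a sequence that folds only partly supplies molecules to both slices. Heating tubes in advance won't do either, because folds return within minutes of cooling.

So before both gels I'll add EDTA at twice the magnesium concentration, ethanol-precipitate, and wash with 70% ethanol. I'll dissolve the pellet in 7 M urea with EDTA and no added salt. Only once the wells are ready will I heat at 90 °C for five minutes, and then I'll load at once.

I don't know that anything has gone wrong, and how often this happens is unknown. I'll elute the current lower band, heat it without salt, and rerun it immediately beside markers. Whatever returns to full length was never cut. If that is most of it, I'll go back to the earliest frozen pool.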